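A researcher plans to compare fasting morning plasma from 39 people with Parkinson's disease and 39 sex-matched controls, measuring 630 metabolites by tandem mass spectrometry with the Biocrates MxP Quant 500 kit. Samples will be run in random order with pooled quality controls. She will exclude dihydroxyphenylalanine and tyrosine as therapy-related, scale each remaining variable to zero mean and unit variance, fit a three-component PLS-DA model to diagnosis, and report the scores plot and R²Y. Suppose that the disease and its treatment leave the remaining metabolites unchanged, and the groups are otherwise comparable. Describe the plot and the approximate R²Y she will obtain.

The difficulty is that PLS-DA uses the diagnoses to choose its axes, and she has up to 628 variables for only 78 people. Each metabolite will correlate with diagnosis by chance, typically at around ±0.11, and the model adds these small differences together in whichever direction separates the groups. Random run order and pooled controls cannot prevent this.

For independent variables, the first component alone would give an R²Y of roughly 628/(628 + 78), or 0.89, and three would approach 1. Her metabolites are not independent, since the kit includes many correlated lipids, and some will fall below detection. That weakens the fit, but abolishing it would require the data to collapse to a handful of effective dimensions, which is implausible for such a varied panel scaled to unit variance.

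She should therefore see two convincing clusters, with little or no overlap across the three components, and an R²Y of roughly 0.7 to 0.9, despite there being no biological difference. Cross-validated Q² would be near zero or negative, held-out accuracy would be about 50%, and shuffled diagnoses would give similarly attractive plots. She should report cross-validated performance and a permutation test, because the plot and R²Y alone cannot establish a disease signature.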